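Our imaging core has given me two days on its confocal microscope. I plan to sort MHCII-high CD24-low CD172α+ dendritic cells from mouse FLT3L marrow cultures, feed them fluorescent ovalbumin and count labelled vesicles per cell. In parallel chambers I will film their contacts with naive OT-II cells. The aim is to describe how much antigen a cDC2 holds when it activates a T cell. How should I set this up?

Change the sort before you use the microscope time, so that each chamber holds a known population. Half or more of the cells you intend to plate may be DC-lineage precursors bearing CD115 and CX3CR1. They fill with antigen yet stimulate naive T cells weakly. You could end up counting vesicles in one cell type and filming activation by another.

1. Harvest on days eight to ten and work on ice to preserve CD115. Label for viability, CD11c, B220, MHCII, CD24, CD172α, CD115, CX3CR1 and CD83, avoiding dyes that overlap your imaging probe.
2. Select live single CD11c+ B220− cells, followed by MHCII-high and CD24-low CD172α+ events.
3. Using fluorescence-minus-one controls, collect CD115− CX3CR1− cDC2s, divided into immature CD83− and mature CD83+ tubes. Save the double-positive precursors too, and note all three frequencies.
4. Image each fraction after an hour with fluorescent ovalbumin at 37°C or 4°C. Use identical settings that can detect dim cells, and pick cells independently of their ovalbumin signal. Faint cDC2s are expected.
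5. For the T cell work, expose unsorted culture to 100 µg/mL ovalbumin for 30 minutes, wash, and sort the same fractions. Film some, and plate graded numbers of the rest with 25,000 naive OT-II cells. Read proliferation after three to five days, since contact alone does not demonstrate priming.
6. Score cell death as well, because poor precursor survival may contribute to a weak response.
7. Leave spare cDC2s overnight and look for clusters with dendrites.

Report antigen content for each fraction separately, and label any images from the old sort "cDC2-gated cells". How much the precursor share varies between laboratories is not well known, so run a pilot stain to decide how much culture you need.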